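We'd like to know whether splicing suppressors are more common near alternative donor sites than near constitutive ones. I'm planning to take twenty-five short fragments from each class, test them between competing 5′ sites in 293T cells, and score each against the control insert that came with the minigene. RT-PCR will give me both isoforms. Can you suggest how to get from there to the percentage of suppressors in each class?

Those percentages depend on where you set zero, so settle that first. Control inserts disagree in this assay, and even a published one can suppress the proximal site. Its offset would cancel from a difference in mean splicing, but it doesn't cancel when you count fragments crossing a threshold. You could lose most of a class made up of modest suppressors.

Add six to nine unrelated controls of your fragment length, screened against exonic enhancers, exonic silencers and whole families of conserved intronic motifs of five to seven bases. Transfect them with both classes in triplicate and calculate distal / (distal + proximal). Exclude only controls with both a motif match and the predicted shift, and disclose this.

Count a fragment as a suppressor when it exceeds the remaining controls' mean (t test, p < 0.01) and stands out from their spread. Then recount against the most suppressive control, which may drop weak fragments. Neither count is proven more accurate than yours, but together they show how much the baseline matters. Report both, and claim a firm class difference only if it holds in each.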